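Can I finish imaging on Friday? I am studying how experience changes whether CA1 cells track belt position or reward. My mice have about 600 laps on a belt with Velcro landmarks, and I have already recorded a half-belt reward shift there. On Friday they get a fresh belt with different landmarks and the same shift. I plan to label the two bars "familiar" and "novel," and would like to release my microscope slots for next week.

A CA1 map reflects everything the mouse has learned, including having done this task somewhere else. Friday's bar will therefore mix newness with being the second environment, which can leave most place cells tracking reward even after equal practice. Keep your slots. Bring the fresh belt to 600 laps and repeat the shift for a third bar. If it sinks toward the Velcro value, novelty is supported. If it stays up, suspect history. This lasting bias is not well established, and results vary among labs, which is why you should measure it yourself.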